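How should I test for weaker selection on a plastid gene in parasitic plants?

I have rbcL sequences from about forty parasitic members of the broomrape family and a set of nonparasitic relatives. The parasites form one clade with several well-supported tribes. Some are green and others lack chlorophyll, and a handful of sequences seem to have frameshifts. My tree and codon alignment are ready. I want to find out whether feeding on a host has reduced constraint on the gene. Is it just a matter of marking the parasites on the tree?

**Best answer**

Use RELAX, but test the major tribes individually before concluding anything about parasites in general.

RELAX models ω(test) = ω(reference)^K, with ω meaning dN/dS. K under 1 means weaker selection and K over 1 means stronger selection. Marking every parasite forces them to share K. A tribe that depends heavily on the gene could then give you significant intensification while another tribe is significantly relaxed. A tiny p-value would not reveal the conflict. How often such reversals happen is not well established, so check your own data as follows.

1. Confirm the frameshifts and any stops against your reads, and place them on the tree. Different mutations in different tribes suggest independent losses. Retain pseudogenes that align, with the damaged codons masked.
2. Write down your groups before running anything. Use tribes or the deepest reliable splits, each with more than a few short branches.
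3. Fit all the parasites together, but hold off on interpreting the result.
4. Fit each group in turn, with its internal branches, against the same nonparasitic reference. Leave the remaining parasites unlabelled and set the reference explicitly, or they may end up in it. Correct for the number of tests.
5. Look at which side of 1 each K falls on. If they all agree, the overall fit is a fair summary. If not, publish the results by group, and redo the overall fit without whichever group seems to dominate.
6. Cross-check against your mutation map and branch-model dN/dS. Intensification where there are pseudogenes suggests mixed regimes or a faulty alignment. Drop the pseudogenes and refit to see how the intact copies behave.
7. Use the same groups on related photosynthesis genes to see whether the pattern is specific to rbcL.

Smaller groups have less power, so a nonsignificant test does not show that constraint was maintained. Nor does a low K demonstrate lost function. For copies too decayed to align, skip RELAX and present the inactivating mutations.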